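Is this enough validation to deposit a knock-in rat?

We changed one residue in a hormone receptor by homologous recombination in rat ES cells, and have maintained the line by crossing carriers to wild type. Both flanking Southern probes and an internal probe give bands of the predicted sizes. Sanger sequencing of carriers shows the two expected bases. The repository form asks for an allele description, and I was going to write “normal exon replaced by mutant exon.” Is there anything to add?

Measure copy number, or show that homozygotes lack the normal sequence, before you write “replaced.” Targeting can produce a tandem duplication that reaches past your restriction sites and keeps a normal exon beside the mutant one. Every band would have the right size, and your carriers' wild-type chromosome supplies a normal band and base anyway. Either of the first two steps can settle this.

1. Run quantitative or digital PCR on carrier and wild-type DNA, with a target shared by both versions of the exon and an unlinked reference. Copy number is 2 × (carrier target/reference) ÷ (wild-type target/reference). Replacement gives two copies, with normal and mutant at 1:1. One retained copy gives three, at 2:1. Sanger peak heights cannot reliably separate these.

2. Breed homozygotes, or cross to a null in which the region is absent or distinguishable. The normal band should vanish. Homozygotes with a duplication resemble heterozygotes, so check dosage before blaming their apparent absence on lethality.

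Continue only if either result is abnormal.

3. Sequence the genome, ideally from a homozygote. This duplication predicts doubled depth and about half mutant reads. Depth boundaries and junction reads give its extent and orientation.

4. Find which copy is mutant. Pick a rare restriction site unique to the engineered copy, predict the fragments for each arrangement, and run a pulsed-field Southern blot.

5. Examine what the allele makes in homozygous or knock-in/null tissue, since total expression may look normal. Sequence cDNA and measure both proteins, using targeted mass spectrometry with labelled peptides if you lack a mutation-specific antibody. Check for other duplicated genes, including intronic ones.

The frequency of these events is not established, so test your own line. Meanwhile, write that the mutation is present and the fragments are consistent with correct targeting.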